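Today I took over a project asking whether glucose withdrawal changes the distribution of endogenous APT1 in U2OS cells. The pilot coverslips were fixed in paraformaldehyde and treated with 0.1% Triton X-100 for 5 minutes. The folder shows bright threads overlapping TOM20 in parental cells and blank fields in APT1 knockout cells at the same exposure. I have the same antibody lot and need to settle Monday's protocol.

Is there any reason to change it? Native APT1 sometimes fails to stain after Triton, probably through epitope masking, and that is when SDS and heat retrieval is worth trying. Here, ordinary staining already gives a signal that disappears in the knockout, so this antibody reaches its target. Harsher treatment would risk extracting protein for no clear benefit.

I will keep the Triton protocol for both fed and starved cells. Since APT1 staining varies between laboratories, I will include a knockout coverslip under each condition to confirm that specificity holds.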